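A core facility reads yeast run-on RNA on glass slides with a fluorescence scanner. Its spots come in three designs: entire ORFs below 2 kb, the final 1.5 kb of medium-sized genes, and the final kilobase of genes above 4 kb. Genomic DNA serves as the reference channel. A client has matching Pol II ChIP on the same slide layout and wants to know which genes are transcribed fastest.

1. What needs checking before ranking? Check whether run-on falls with length faster than ChIP, which would favor short genes. Evidence comes from one other platform, so these slides need their own check.

2. How is the excess measured? Standardize both log2 datasets, then fit lowess length curves within all three designs. The artifact is the run-on curve minus the ChIP curve, assuming ChIP's trend is real.

3. How is it removed? Subtract it from each run-on z-score, multiply by the run-on log2 standard deviation, and add back the mean. Merely leveling the two boundaries leaves the slopes.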